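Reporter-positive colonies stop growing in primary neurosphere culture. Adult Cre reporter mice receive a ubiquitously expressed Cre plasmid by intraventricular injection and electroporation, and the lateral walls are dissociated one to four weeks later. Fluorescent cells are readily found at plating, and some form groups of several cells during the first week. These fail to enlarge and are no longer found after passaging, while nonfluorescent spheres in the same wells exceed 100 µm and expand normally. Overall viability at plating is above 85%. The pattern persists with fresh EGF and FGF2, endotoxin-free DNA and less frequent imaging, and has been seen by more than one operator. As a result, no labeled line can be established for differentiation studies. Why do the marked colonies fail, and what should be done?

You are probably labeling mostly cells in the ependymal layer. They line the ventricle, take up most of the plasmid and can form transient clusters of 5 to 10 cells, but do not self-renew as spheres. The expanding spheres come from stem cells that escaped electroporation.

Switch to tamoxifen induction in GFAP-CreERT2 or GLAST-CreERT2 reporter mice, accepting that other astrocytes also recombine, and confirm that labeled spheres survive passaging. The delivery route seems to select the cells, so a GFAP or Nestin plasmid, or a longer wait before dissociation, is unlikely to help. Avoid Nestin lines, since ependymal cells also express it.

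To check the diagnosis, stain sections or freshly plated cells for FOXJ1, S100β and acetylated tubulin. FOXJ1-positive or multiciliated reporter cells would support it. Beating cilia on live clusters are a quick clue. Some electroporated cells make a few olfactory bulb neurons, so finding these does not prove that you reached sphere-forming cells. If the labeled cells do prove to be stem cells, test for Cre toxicity with less plasmid.

If any labeled line will do, treat established reporter spheres with transient Cre and sort them.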